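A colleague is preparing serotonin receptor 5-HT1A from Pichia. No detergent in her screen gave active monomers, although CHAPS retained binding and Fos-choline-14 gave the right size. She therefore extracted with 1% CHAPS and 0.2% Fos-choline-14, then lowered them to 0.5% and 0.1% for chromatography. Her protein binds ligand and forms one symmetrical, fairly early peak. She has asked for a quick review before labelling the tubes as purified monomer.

That peak probably contains oligomers, which can look uniform and still bind. Her fivefold CHAPS excess favours them.

She should repeat the extraction with 0.25% Fos-choline-14 and only 0.1% CHAPS, then keep both at 0.1% through the columns. Fos-choline-14 should never be the minority by weight. Since it furnishes the micelles, CHAPS need not reach its own micelle-forming concentration to preserve activity.

These proportions rest on the MT1 receptor only, so she should measure particles by negative stain and confirm binding in the monomer fractions before labelling anything.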